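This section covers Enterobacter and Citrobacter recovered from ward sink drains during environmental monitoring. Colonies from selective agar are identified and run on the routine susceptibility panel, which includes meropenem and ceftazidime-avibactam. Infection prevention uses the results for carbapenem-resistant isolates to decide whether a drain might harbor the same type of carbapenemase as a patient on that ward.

Panel results come from growth in broth that may hold little zinc. Metallo-β-lactamases (MBLs) require this metal, so some active producers read as susceptible to ceftazidime-avibactam, even on repeat by microdilution.

1. Screen all carbapenem-resistant drain isolates, of any species, by PCR covering NDM, VIM and IMP. Selecting by MIC could wrongly clear a contaminated sink.
2. Log the proportion of carriers that read susceptible, because it varies too much between collections to assume.
3. Check those carriers for activity, because the gene may be broken. Hold 10 µg meropenem disks for four hours in isolate suspensions with and without 5 mM EDTA, then incubate them overnight on susceptible E. coli. Inactivation without EDTA, plus a zone at least 5 mm wider with it, indicates an MBL.
4. Sequence unresolved isolates, because either a truncated gene or masking by a serine carbapenemase can remove the EDTA effect.
5. Consider zinc only once activity is shown. Support for it is limited, so compare replicate MICs with and without zinc sulfate, for investigation only.
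6. Notify infection prevention of every carrier, so that possible patient links are followed up.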